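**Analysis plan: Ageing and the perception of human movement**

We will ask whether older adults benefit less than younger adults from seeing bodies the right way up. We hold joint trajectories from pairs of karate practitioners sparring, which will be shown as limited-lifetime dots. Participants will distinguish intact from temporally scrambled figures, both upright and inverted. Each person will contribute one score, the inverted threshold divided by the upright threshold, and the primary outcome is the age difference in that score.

The age comparison requires a task that produces an inversion cost in the first place. Shifting whole limbs gives ratios near one even when biological motion perception is normal, so it could make the groups look falsely alike. We will therefore desynchronize joints within limbs.

All figures will have three randomly chosen limbs and no head. For an independently selected segment of S = 1.5 seconds and scrambling strength k, we will draw three offsets between −kS/2 and +kS/2. Each limb will reuse those offsets, freshly shuffled among its three joints. Separate staircases on k will provide 75 percent correct thresholds for each orientation, and we will compare log threshold ratios between age groups.

Before recruitment, we will pilot this scheme in younger adults alongside a control of equal duration that gives each whole limb one of the offsets, because the method has a narrow evidence base. We expect ratios near two and one, respectively. If inverted thresholds differ between schemes, we will look for low-level cues or unmatched scrambling before testing any age effect.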